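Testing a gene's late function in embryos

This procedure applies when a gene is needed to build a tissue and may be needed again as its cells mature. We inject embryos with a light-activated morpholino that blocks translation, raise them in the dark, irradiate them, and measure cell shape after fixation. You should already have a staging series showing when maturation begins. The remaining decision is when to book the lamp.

Phenotypes in these experiments arise only after the released morpholino binds its target and existing protein decays, which can take nearly a day.

1. Start by irradiating about 22 hours before the event, because even ten hours can give little effect. For polarity proteins in zebrafish photoreceptors, which begin differentiating around 52 hours post fertilization, irradiate at 30.
2. Pilot neighboring times, because this estimate rests on few genes and short-lived proteins may need much less.
3. Stain for the protein at event onset, because lingering protein makes a negative result uninformative.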